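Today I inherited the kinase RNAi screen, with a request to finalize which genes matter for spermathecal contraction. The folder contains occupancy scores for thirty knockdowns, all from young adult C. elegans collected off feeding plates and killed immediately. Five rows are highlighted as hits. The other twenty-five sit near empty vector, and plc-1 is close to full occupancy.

I can promote the five, but what do the other rows establish? Those worms were crawling until collection. If body bends help expel embryos, a feeble spermatheca could look normal here and still fail most transits in a motionless animal. Extra counting would not reliably reveal that.

So I need movies before rejecting anything. I will start with paralogs and pathway partners of the hits and mark unfilmed kinases unresolved. I will hold young adults on 5% agarose with 0.05 µm polystyrene beads, recording first ovulations at one frame per second until exit or for 30 minutes. My controls must nearly always finish.

With ten worms each, my chance of seeing no failures from a 30% defect is 0.7^10, or about 3%. I will count unfinished transits as failures, run Fisher's exact test against identically mounted controls, and compare entry, dwell, and exit times. A kinase goes only if both assays look normal.

The movement explanation is untested, and the mount itself might matter, so I will label additional hits "defective under immobilization."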